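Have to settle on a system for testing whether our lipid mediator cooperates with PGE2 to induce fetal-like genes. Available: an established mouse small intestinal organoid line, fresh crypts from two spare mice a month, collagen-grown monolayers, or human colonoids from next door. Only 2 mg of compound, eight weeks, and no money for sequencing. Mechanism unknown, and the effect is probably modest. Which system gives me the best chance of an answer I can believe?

Use the established mouse small intestinal organoid line. A modest interaction needs low variability and plenty of repeats, and the fetal-like response to PGE2 is well characterized in this system. Fresh crypts vary between preparations and carry an injury response from isolation, while collagen itself activates YAP and the fetal program, leaving little room for induction. Human colonoids add slower growth and less certain markers.

I'd spend the eight weeks like this:

- In weeks 1 and 2, titrate PGE2 from about 1 nM to 1 µM in standard EGF, Noggin and R-spondin medium, sampling at 6, 24 and 48 hours. Choose a dose giving roughly a third of maximal induction, since saturation would hide cooperation. Pilot your mediator at 10 nM to 1 µM, with and without that dose.
- In weeks 3 to 6, run vehicle, each agent alone and the combination on five or six separate passages, with three wells per condition and high PGE2 as a positive control. Match the solvent and always start on the same day after splitting.
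- In weeks 7 and 8, repeat the key comparison in organoids from your spare mice. Establish these now so they have had several passages to settle.

Throughout, add the mediator one day after splitting and PGE2 a day later, harvesting on day 3 as a starting point. YAP, which drives the fetal program, is active for roughly the first 72 hours and then declines. If your mediator only sustains that activity, later dosing could miss it even though PGE2 still works.

Read out Clu, Ly6a and Anxa1 by qPCR against two stable reference genes, choosing your primary marker beforehand. Treat each passage as one replicate, and ask whether the combination's increase over vehicle exceeds the sum of the individual increases on the linear scale.

Your 2 mg is ample: at a molecular weight near 350, a 500 µl well at 1 µM uses under 0.2 µg. Degradation is the bigger risk, so keep single-use aliquots at −80 °C, under argon if possible, and redose daily.

If the line responds poorly to PGE2 alone, switch to your newly established cultures. Save the colonoids for testing human relevance once you have an effect.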